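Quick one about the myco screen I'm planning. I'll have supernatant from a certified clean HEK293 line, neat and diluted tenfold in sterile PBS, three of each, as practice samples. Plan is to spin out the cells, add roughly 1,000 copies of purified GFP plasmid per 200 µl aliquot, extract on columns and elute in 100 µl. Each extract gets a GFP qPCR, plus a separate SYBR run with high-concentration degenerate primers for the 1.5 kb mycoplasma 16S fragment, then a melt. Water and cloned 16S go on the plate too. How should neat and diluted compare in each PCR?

The plasmid goes in after the spin and the dilution, so none leaves with the pellet and every aliquot starts with about 1,000 copies. It first meets any serum or cell nucleases, which are tenfold more concentrated in neat supernatant. A long, warm wait could cost signal there, but a few minutes of nicking should leave most short qPCR targets intact. Adding the spike with the lysis buffer removes that exposure.

On the column, some plasmid escapes binding or stays on the silica, perhaps more in diluted samples, which have less incidental carrier DNA. Medium components mostly leave in the washes, so inhibition in neat extracts should be slight. Even a twofold difference in recovery would mean only one cycle.

In the 16S reaction, the plasmid could conceivably be misprimed. However, it carries no 16S gene, and a few dozen copies offer very little sequence for two chance priming sites. Concentrated degenerate primers are much likelier to form dimers, which would also appear in water.

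Neat and diluted samples should therefore look much alike in both PCRs. Eluates hold at most about 10 GFP copies per µl, so a 5 µl input should give a Cq roughly in the low to mid thirties, with no 3.3-cycle dilution shift. Both should be negative for mycoplasma, with any late SYBR signal resembling the water well and typically melting below the true product. Only the cloned 16S should give the specific peak.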